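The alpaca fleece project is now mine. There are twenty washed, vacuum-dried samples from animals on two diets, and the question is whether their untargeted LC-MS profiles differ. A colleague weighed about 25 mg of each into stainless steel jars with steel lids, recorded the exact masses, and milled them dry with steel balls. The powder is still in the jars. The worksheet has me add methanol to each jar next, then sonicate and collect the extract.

Is there any reason to take the powder out first? There would be if it had been milled in plastic. Steel beads scratch plastic walls, and solvent then picks up contaminants that can suppress real signals, so in that situation I would weigh the dry powder into a clean tube before extracting.

These jars and lids are steel, though. The balls have had no plastic wall to damage, and a dry transfer would just cost me fleece and time. I'll follow the worksheet.

Each jar gets 1 mL of methanol and an hour of sonication in ice water. I'll centrifuge the extracts until clear, take equal volumes, dry them under vacuum at room temperature, and take each up in 100 µL of 1:1 acetonitrile and water for a glass insert. Since all the weighed fleece is being extracted, my colleague's recorded masses are the right denominators for the intensities.

As always, I'll put empty jars through the whole procedure to cover solvent background and carryover, and exclude features under three times the blank. Then I can compare the diets.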